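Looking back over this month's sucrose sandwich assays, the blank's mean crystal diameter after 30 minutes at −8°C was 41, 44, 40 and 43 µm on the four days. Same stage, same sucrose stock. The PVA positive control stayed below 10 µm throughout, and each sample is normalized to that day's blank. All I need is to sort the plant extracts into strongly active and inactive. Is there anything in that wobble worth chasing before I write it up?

No, there's nothing there worth chasing. Your blanks average 42 µm with a standard deviation of 1.8 µm, a coefficient of variation of about 4%, which is good reproducibility for a sucrose sandwich assay. Small differences in film thickness, initial freezing and the fields you measured can easily account for it. The PVA stayed below a quarter of the blank, so the effect you're sorting on dwarfs the wobble, and normalizing to each day's blank already handles shifts between days.

For the write-up, I'd include the following:

1. Give the conditions, including the sucrose and extract concentrations, the 30 minutes at −8°C, and how many crystals and fields you measured. Include the PVA's concentration and molecular weight, since its activity depends on both.

2. Report the controls in one sentence, such as: "Across four assay days, the blank's mean crystal diameter was 42 ± 1.8 µm (mean ± SD of daily means), and the PVA control remained below 10 µm."

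3. Say that your percentages refer to diameter. Many papers use mean grain area, and 50% of the blank's diameter corresponds to roughly 25% of its area.

4. State your cutoffs and apply them throughout. If you haven't set any, below 50% of the blank for strongly active and above 80% for inactive would be reasonable working choices. Call anything between them intermediate, and describe negatives as inactive at the concentration tested.

A ranked dot plot of the extracts with the cutoffs marked, alongside images of a blank, the PVA and one strong hit at the same scale, should be all the figure you need.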